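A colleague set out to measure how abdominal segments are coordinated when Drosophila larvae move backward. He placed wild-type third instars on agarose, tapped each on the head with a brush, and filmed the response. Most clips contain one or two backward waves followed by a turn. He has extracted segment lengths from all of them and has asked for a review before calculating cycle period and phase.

These clips are too short for dependable frequency and coherence estimates. A tap ends at once, and the retreat ends soon afterward. Splicing clips would create artificial timing, while waiting for unprovoked reversals would yield equally short fragments.

He should record again with a lasting stimulus, namely one strand teased from dental floss, tied around the thorax and left in place. Larvae constricted this way make 3–10 backward waves per bout. An overhand loop ahead of the first abdominal denticle band, pressing in without breaking the skin, is a sensible start. He should check his own success rate on spare larvae, because none is documented.

He can then film hands-free, retain straight, symmetrical bouts of three waves or more, and run his planned analysis on A1–A7.

The tie suits his question because the resulting abdominal phase lags show no detectable departure from those the nervous system generates in isolation. His report should still identify the crawling as constriction-induced and avoid presenting its period as that of spontaneous reversals.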